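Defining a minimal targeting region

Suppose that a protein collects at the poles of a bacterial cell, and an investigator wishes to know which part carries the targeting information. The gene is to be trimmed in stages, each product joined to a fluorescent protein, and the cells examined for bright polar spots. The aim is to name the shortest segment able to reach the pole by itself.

The customary approach is to attach mCherry and accept any segment that forms foci, but this can credit the segment with something it cannot do unaided. In E. coli grown in liquid, the peptide TlsN forms polar foci with nominally monomeric mCherry and is almost entirely diffuse with monomeric superfolder GFP (sfGFP). Mutations that abolish the foci offer no protection against this error, because they demonstrate only necessity.

Whether other segments share this dependence remains open, so begin with three parallel fusions. Join the segment to monomeric sfGFP, which has arginine at position 206, and to each of its dimerizing variants, R206A and N149Y. Both variants restore TlsN foci. Hold the linker, vector and induction constant, and measure the proportion of cells with foci under conditions where the full-length protein localizes with the monomeric tag. Verify that the fusions are intact and comparably abundant and that the unfused tags stay diffuse.

Reserve the word "sufficient" for a segment that localizes with monomeric sfGFP. Describe one that fails with it but succeeds with both variants as "sufficient when dimerized."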